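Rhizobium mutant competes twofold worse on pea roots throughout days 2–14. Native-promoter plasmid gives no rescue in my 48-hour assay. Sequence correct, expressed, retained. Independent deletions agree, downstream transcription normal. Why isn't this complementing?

You may be harvesting too early. In leaves, rescue from a native-promoter plasmid can lag a week or more behind the defect. Roots may differ, but your defect lasts to day 14, so compete the mutant and complemented strain separately against wild type until then.

Your checks largely exclude polarity and secondary mutations, so the other suspects are in the plasmid:

1. Vector burden may cancel the rescue. Compete wild type carrying empty vector against plain wild type. If it loses, put empty vector in both your reference strain and mutant control, and grow all inocula under the same selection before washing.
2. Too much product may be as harmful as none, and even a native promoter can overexpress at several copies. Compete wild type carrying the gene plasmid against wild type carrying empty vector. A loss here points to dosage and calls for a single copy.
3. The insert may lack something the deletions removed, such as a small RNA or an earlier true start codon. If both controls are neutral and late rescue is absent, recheck the annotation and try a larger fragment.

Run everything together, with about ten plants per mix and measured input ratios, harvesting at days two, seven and 14. Make day 14 the primary endpoint beforehand, and recheck retention then. Rescue means a complemented index above the mutant's on the same day.

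Meanwhile, I'd start a single-copy version with mini-Tn7. If that also fails, restore the gene at its native locus. Rescue only there would suggest that the region acts in cis.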